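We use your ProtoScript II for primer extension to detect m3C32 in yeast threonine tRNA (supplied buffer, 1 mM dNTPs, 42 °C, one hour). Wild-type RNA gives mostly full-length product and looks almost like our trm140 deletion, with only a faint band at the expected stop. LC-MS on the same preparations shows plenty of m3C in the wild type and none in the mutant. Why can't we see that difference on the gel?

Most likely, ProtoScript II is reading through the m3C. Although it is an M-MuLV derivative, it bypasses m3C readily in its supplied buffer with 1 mM dNTPs at 42 °C, usually inserting the wrong base. That suits mismatch sequencing, but your gel cannot distinguish the product from unmodified full-length cDNA.

I'd run wild type and the deletion side by side with these changes:

- Try AMV RT, which is commonly used for m3C stop assays.
- With either enzyme, lower the dNTPs, trying 100, 25 and 5 µM each alongside your 1 mM control, and extend for 10 minutes at 42 °C. Choose the condition that strengthens the wild-type stop while the mutant still reaches full length. If bypass persists, use about a fifth as much enzyme.
- If neither helps, check primer specificity, since priming on another tRNA could supply the full-length signal.

Resolve products on a 15% urea gel beside a sequencing ladder. Expect cDNA ending opposite position 33, and score that band as a fraction of itself plus all longer products. Low dNTPs may also strengthen a pause near t6A37, but that should appear in both strains.

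To confirm bypass, amplify and sequence cDNA made under your current conditions, looking for mainly C-to-T changes at position 32 only in the wild type. That can also serve as your assay. If the stop stays weak, use hydrazine/aniline cleavage in high salt followed by a northern blot, which detects m3C independently of RT.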